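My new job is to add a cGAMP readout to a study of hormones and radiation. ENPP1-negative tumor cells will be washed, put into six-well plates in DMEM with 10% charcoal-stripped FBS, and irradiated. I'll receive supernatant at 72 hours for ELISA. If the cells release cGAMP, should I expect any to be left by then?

My instinct about stability comes from an unprocessed ingredient, and this protocol uses a processed one. Knowing what a process is designed to extract doesn't tell me which enzymes work afterward, however much protein remains.

If I assumed that this serum destroys cGAMP as ordinary FBS does, I'd predict blanks and write off usable samples.

But stripped FBS can lack that hydrolyzing activity, though no one knows why. Without active cellular ENPP1, most added cGAMP survives overnight, and released cGAMP can be detectable 72 hours after irradiation. So I can reasonably expect a signal, although I can't predict its size.

The evidence covers a single product. I'll spike our cell-free medium at 100 ng/mL and sample at zero, 20 and 72 hours, diluting 1:50 for a 2 ng/mL midpoint. If recovery stays high, I'll request no protective inhibitor and read the study samples neat and at several dilutions.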